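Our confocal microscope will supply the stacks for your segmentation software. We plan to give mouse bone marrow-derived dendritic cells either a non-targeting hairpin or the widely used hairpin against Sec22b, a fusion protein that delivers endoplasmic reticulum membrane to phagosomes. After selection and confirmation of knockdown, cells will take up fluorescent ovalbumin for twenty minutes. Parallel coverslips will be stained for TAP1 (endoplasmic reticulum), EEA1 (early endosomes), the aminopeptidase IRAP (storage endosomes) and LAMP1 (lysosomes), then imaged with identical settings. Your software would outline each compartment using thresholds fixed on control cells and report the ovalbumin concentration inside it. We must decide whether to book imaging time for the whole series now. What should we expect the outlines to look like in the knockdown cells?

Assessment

An outline drawn at a fixed threshold depends on marker brightness as well as compartment shape. If knockdown lowers the amount of a marker, its mask will shrink, fragment or vanish even though the organelle remains. The reported ovalbumin concentration would then come from a selected bright remnant, and confirming loss of Sec22b would not reveal this.

Twenty minutes of ovalbumin uptake is too brief to change marker abundance much, and selection stress is shared with the non-targeting control. Limited optical resolution will blur the endoplasmic reticulum into nearby vesicles, but similarly in both groups. None of these should produce a large difference between the masks.

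The days spent without Sec22b matter more. Besides supplying phagosomes, it mediates fusion between the endoplasmic reticulum and Golgi, the route by which new membrane proteins reach endosomes. TAP1 stays in the reticulum and does not need that step, while EEA1 is recruited from the cytosol, so both should remain detectable. LAMP1 does take this route, but it is abundant and should retain a usable signal. IRAP must also pass through the Golgi and then be sorted into a specialised population of small vesicles. Reduced delivery could leave it dispersed or degraded, and small puncta fall below a threshold easily. For example, a spot peaking at 1.5 times the threshold disappears entirely if its brightness halves.

The hairpin may also suppress unintended transcripts, which a non-targeting sequence cannot control for. Its wide use therefore gives no assurance that these four markers are preserved.

The main risk is that IRAP outlines will be sparse, shrunken or nearly absent in knockdown cells, while the other three remain recognisable. This is plausible enough to delay the full booking, although both the extent and the marker most affected are uncertain. First image one control and knockdown set with all four stains, comparing raw intensity and outlined volume per cell. Book the series only for markers that still define their compartments in both groups.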